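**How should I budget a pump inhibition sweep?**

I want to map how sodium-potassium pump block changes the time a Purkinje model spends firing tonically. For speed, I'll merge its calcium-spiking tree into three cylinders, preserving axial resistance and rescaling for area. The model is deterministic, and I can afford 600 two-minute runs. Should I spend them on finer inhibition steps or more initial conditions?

**Best answer**

The budget rests on a reduction that pulls one spike source towards another. Merging branches shortens a tree even when its area is compensated, and changing how strongly two sources interact can erase a whole pattern of activity.

In an overly short Purkinje model, the casualty is tonic firing, probably because somatic spikes immediately defeat the potassium current keeping the dendrites quiet. Your measurement could be zero before you apply any block. Either sampling scheme would then suggest that the pump has no influence on tonic duration.

Spend the first runs putting the lost length back, since added dendritic load is no substitute. Insert one cylinder with active dendritic membrane between soma and chain, initially 400 µm by 3 µm. Tune its length at your own axial resistivity, recalculating the area factor, until tonic firing, bursting and silence all match the full model. Immediate bursting calls for more length. Absent bursting calls for trying both ways, because pyramidal models can lose it with either short or long dendrites.

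Next, check that progressive pump block gives continuous bursting and then depolarization block in both versions. Then run a coarse sweep from a few initial conditions, and spend the remainder where tonic duration changes fastest.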